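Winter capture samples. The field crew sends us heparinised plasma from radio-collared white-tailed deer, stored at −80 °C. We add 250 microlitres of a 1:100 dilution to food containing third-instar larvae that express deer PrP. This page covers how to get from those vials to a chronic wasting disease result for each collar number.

1. Keep the adults for climbing and lifespan measurements. Infected plasma harms them without giving detectable RT-QuIC seeding, so the head assay that works for brain would miss infected deer.
2. Run buffer and heparinised, equally stored plasma from known infected and uninfected deer. Brain spikes cannot demonstrate detection of blood infectivity.
3. Duplicate all treatments in driver-matched non-PrP flies, because the harm must depend on PrP.
4. Tap-test three vials of 15 age-matched, mated females weekly, keeping zones and timing constant. With N flies, score (N + top − bottom)/(2N). Fit one slope per vial, since repeated readings are not independent.
5. Count deaths three times a week for a log-rank comparison, which provides supporting evidence.
6. Enter “presumptive positive” if only PrP flies decline significantly faster than their uninfected-plasma controls. Negative fly RT-QuIC never reverses this entry. Enter “not detected” if neither genotype responds. Rerun after control failure, conflicting phenotypes or harm to both.
7. Confirm positives in donor material, and check our cutoff against blinded known samples, because none has been validated.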